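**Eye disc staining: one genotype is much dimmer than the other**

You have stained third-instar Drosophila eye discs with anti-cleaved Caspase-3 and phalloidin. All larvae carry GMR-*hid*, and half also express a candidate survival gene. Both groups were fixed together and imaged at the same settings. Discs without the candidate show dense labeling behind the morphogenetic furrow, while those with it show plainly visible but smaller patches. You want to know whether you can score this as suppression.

**Assessment:** Yes, score the images you have. Weak Caspase-3 staining is hard to interpret when the subject is the natural death in normal eye discs, which this antibody can largely miss. That question calls for checking anti-cleaved Dcp-1 in your own controls, although labs disagree on whether it reveals more. Here, both groups carry GMR-*hid*. You are comparing strongly induced death, which Caspase-3 staining detects well.

**Action:**

1. Code the files so that genotype is hidden.
2. Make maximum projections and outline the region behind the furrow, where GMR is active, using the phalloidin channel.
3. Apply one intensity threshold to all discs.
4. Divide positive pixels by total pixels within each outline.
5. Compare genotypes, treating each larva as one replicate.

**Interpretation:** If the labeled fraction is consistently smaller across independent crosses, report that the candidate reduces *hid*-induced Caspase-3 labeling. Partly restored adult eyes would support suppression. This conclusion makes no claim about normal levels of death, so no additional antibody is needed.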